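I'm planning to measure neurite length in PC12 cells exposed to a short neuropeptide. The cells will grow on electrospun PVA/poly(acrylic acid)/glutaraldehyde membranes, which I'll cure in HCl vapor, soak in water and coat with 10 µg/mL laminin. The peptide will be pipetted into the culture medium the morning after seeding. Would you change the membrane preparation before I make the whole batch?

Your preparation is suitable as written. The water soak becomes a problem when cells depend on a short adhesion peptide mixed into the spinning solution. Such a peptide leaches from these fibers over about a day, and cells aggregate or detach although the membrane looks unchanged. Those membranes need 12 hours in 1 M NaOH as their first soak, followed by washes in medium.

Your peptide arrives in the medium after the cells are seeded, so the soak cannot remove any of it. Attachment comes from laminin, which you also apply after soaking. An alkali treatment would have no peptide to retain.

Cure the batch, soak it in water, and wash until the medium holds its usual pH. Coat every membrane, including those for vehicle controls, because cells clump on the bare polymer during prolonged culture. Laminin at your chosen concentration supports spreading. Then seed at equal density, add peptide or vehicle the next morning, and measure neurites as you intended.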